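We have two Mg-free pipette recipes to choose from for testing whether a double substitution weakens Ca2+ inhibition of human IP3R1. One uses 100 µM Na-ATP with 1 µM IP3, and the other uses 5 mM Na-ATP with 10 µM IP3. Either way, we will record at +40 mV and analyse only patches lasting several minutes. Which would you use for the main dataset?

People tend to fear collecting too few openings with a leaner recipe, but recordings of several minutes should give you ample events around the peak. The more consequential difference is that one recipe leaves a modulator within its responsive range and the other drives it to the limit. A maximal push from one direction can override the differences you hope to detect from another.

Free ATP adjusts this receptor's Ca2+ sensitivity, acting half-maximally near 150 µM. At 5 mM it can make a poorly inhibited mutant indistinguishable from wild type, for reasons still unproven. That happens at 1 and 10 µM IP3 alike. It is known for only one site, but the richer recipe could lead you to call your substitutions harmless.

Choose 100 µM ATP with 1 µM IP3. You will lose little peak activity, although the curve shifts toward higher Ca2+. Cover 0.05, 0.2, 1, 10, 30, 100 and 300 µM, and replicate most heavily where wild type falls. So little ATP buffers Ca2+ poorly, so include a chelator and measure the free concentration. Afterwards, repeat at 5 mM ATP with Ca2+ readjusted and IP3 unchanged.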